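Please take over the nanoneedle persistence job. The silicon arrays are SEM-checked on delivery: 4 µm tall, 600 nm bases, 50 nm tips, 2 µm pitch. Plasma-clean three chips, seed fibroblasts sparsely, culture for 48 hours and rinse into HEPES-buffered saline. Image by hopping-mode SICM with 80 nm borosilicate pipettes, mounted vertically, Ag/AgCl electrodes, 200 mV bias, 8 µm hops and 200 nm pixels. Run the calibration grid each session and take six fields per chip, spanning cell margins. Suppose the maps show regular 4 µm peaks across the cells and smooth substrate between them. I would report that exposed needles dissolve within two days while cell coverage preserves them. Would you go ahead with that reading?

Picture the pipette approaching two different objects: a needle draped in membrane and a bare needle. The first presents a broadened, insulating surface that restricts ion current and stops the approach. The second presents a 50 nm tip, smaller than the pipette opening, above walls only about four degrees from vertical. Our reading assumes that we detect both equally well.

Some worries fall away. The 8 µm hops should clear 4 µm needles, and the grid checks the scanner's distance scale. The grid does not, however, show that we can detect slender spikes. Pixels spaced at 200 nm will often miss the apex, but they should still sample a 600 nm base several times, so sampling alone would more likely give shortened peaks than a perfectly smooth floor.

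The approach itself is more troubling. Beside a steep wall, current can keep flowing freely while the widening glass shank touches the needle. The pipette could deflect past it, or snap it, before reaching the setpoint. Covered needles would be easier to sense and better cushioned. We could then get peaks on cells and apparent flatness elsewhere on every chip, with no dissolution at all.

The chemistry does not settle this. Porous silicon can dissolve within days in culture medium, whereas solid silicon should lose far less, and we have not been told which we have. Delivery SEM only establishes that the needles existed before cleaning, culture and scanning.

I would not report that reading yet. I would add one check: SEM of the same chips after the 48-hour experiment, covering both scanned and unscanned cell-free areas. Needles standing in both would indicate missed detection, while loss confined to scanned fields would indicate probe damage. Loss in both, with eroded rather than fractured remnants, would support dissolution. I am confident that these maps alone cannot distinguish those outcomes, and I consider an imaging artifact a substantial risk.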